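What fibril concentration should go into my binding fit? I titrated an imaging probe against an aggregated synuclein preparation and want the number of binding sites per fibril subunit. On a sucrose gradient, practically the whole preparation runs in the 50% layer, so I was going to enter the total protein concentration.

That could distort your site count, because dense oligomers can accompany fibrils into 50% sucrose. Spin the preparation in plain buffer first (100,000g, 30 minutes), which pellets fibrils and should leave those oligomers suspended. Enter total minus supernatant concentration as your fibril concentration.

Then run the supernatant on the gradient. Protein migrating with fresh monomer counts as monomer, and everything deeper counts as oligomer. If oligomers appear, test the supernatant for probe binding too.

The evidence mostly concerns one γ-synuclein variant, so confirm your own separation by electron microscopy.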